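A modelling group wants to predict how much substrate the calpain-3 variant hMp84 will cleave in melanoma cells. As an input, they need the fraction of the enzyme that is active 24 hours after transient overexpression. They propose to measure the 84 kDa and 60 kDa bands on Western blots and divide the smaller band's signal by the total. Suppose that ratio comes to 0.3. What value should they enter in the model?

The proposed ratio treats every 60 kDa molecule as a product of self-activation, although the protein comes from cells full of other proteases. In melanoma cells, inactive hMp84 gives much the same fragments as the wild type. Following the signal back to its sources shows what the ratio means.

1. Let L be the full-length signal and F the fragment signal. The measured ratio is r = F/(L + F).

2. Write F = A + D + B. Here A comes from self-cleavage, D from indirect effects of hMp84 activity such as cell death, and B from processes that do not need its active site. B is probably mostly the work of other proteases. All three contributions land in the same band, so one lane cannot separate them.

3. Remove the construct's activity while keeping it available as a substrate. Replacing the catalytic cysteine with serine, C42S, does this. Make the change in hMp84 itself and verify it by sequencing. For this construct A and D are zero, and any fragment signal belongs to B.

4. Keep the other conditions matched. Transfect empty vector, wild type and C42S into the same line in parallel. At 24 hours, collect attached and floating cells separately and keep both, since the wild type detaches cells and discarding them would bias the comparison. Run one gel and check loading.

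5. Compare the patterns. A fragment present in C42S forms without the construct's activity. A fragment confined to the wild type reflects A, D or both. For the same reason, subtracting the mutant's signal does not isolate self-cleavage, let alone count active molecules.

Expect comparable full-length protein and a 60 kDa band from both constructs. The group should then report 0.3 as the fragment's share of the blot signal and leave the active fraction as an unmeasured parameter in the model.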